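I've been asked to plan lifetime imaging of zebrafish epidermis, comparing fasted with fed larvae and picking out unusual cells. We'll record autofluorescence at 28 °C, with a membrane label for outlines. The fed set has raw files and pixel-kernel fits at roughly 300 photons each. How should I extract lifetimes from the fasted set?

Fitting whole cells is tempting, but then each group gets its own analysis. Error bars only cover what was allowed to vary. Rerunning one protein simulation gives false confidence in a force field for that reason: the differences between proteins never enter. More larvae would similarly never expose a difference between fitting schemes.

In dim retina, cell pooling can lengthen mean lifetimes, possibly by filling in the slow tail. I might blame that on fasting. For fish it's only a suspicion, especially as labs disagree and counts and fitting algorithm can matter.

I'll therefore fit the fed files both ways and tabulate paired differences. Both groups will then get identical per-cell biexponential fits, with at least 300 photons. I'll pick unusual cells by phasor coordinates, because individual components repeat poorly in retina even after pooling, and may do so here.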